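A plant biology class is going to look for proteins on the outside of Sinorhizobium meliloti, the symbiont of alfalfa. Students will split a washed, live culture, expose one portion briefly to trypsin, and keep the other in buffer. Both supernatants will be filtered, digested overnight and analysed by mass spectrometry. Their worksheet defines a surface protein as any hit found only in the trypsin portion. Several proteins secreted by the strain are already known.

**1. What does the worksheet assume, and why question it?**

It assumes that secreted proteins contribute equally to both portions. In live Salmonella enterica, secreted proteins such as FlgM are detected after trypsin treatment and missed in the digested control. That result cannot simply be transferred to Sinorhizobium, but the same behaviour would make the worksheet label secreted proteins as surface proteins regardless of where they sit.

**2. How can the class check?**

They should find the known secreted proteins in both datasets before subtracting. If amounts are similar, the control serves as usual for those proteins. If both datasets lack them, the class must confirm secretion in this culture before drawing a conclusion. If only the trypsin portion contains them, subtraction is an unreliable guide to location.

**3. Suppose a secreted protein appears only with trypsin. What should students write?**

They should write that the strain makes it and that its recovery is protease-dependent. They should add it to the surface list only after an independent method, such as fluorescent antibody staining of intact cells, places it there.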